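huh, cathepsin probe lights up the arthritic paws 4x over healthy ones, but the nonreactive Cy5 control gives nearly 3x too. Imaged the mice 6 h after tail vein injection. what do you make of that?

Most of that contrast is probably passive accumulation. Inflamed paws have leaky vessels and retain dye, especially if it binds albumin. The gap between 4x and 3x could be cathepsin labeling, but it could also be mouse-to-mouse variation.

I'd consider three causes, in this order:

- Six hours may be too early for unbound probe to clear, particularly if it's unquenched. Reimage at 24 and 48 hours with the same settings. Covalently bound probe should persist as the control fades.
- Macrophages may be taking up both compounds regardless of activity. If the control stays high, try a lower dose (1 to 2 nmol per mouse is a reasonable test) or a quenched probe such as BMV109.
- The control may be poorly matched. Differences in charge, sulfonation or quenching change distribution and brightness, so check those and the injected doses. Compare background-subtracted intensities too, since dim healthy paws make ratios unstable.

Assuming your probe is covalent, the quickest decisive test is a gel. After the last image, snap-freeze arthritic and healthy paws from both groups, pulverize them and lyse with 50 µM E-64 so leftover probe can't label during extraction. Run 50 to 100 µg per lane and scan for Cy5. Bands around 20 to 35 kDa that are stronger in arthritic paws and absent with the control indicate real labeling. If both probe and control give a band near 66 kDa, don't count it as activity. It's probably albumin, which can hold some unquenched Cy5 probes through SDS-PAGE even without a warhead. If nearly everything runs there or at the dye front, you're imaging trapped probe. In that case, label fresh inhibitor-free lysate at pH 5.5 with DTT to check that the probe still works.

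Next time, take a preinjection image and pretreat three or four arthritic mice with a broad cysteine cathepsin inhibitor such as K11777, confirming blockade on the gel. The signal lost estimates the activity-dependent share better than subtracting the control. If the images still don't separate, quantify activity from the cathepsin bands on the gel.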